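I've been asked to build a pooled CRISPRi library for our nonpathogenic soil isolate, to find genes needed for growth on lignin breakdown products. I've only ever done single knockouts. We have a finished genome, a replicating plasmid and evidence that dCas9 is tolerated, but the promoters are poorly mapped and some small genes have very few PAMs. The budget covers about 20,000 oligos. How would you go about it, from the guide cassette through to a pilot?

I'd use inducible dCas9 and about four guides per gene, aimed at early coding sequence so that you don't need a promoter map.

1. Build a cassette with a constitutive promoter of known start site, a Golden Gate fluorescent dropout, the sgRNA scaffold and a terminator. Integrate dCas9 if you can, although one plasmid will do.

2. Test guides against a reporter, an essential gene and a known aromatic catabolism gene. Aim for tenfold repression with little effect uninduced, and check plasmid retention.

3. Choose 20 nt spacers beside NGG PAMs that pair with the nontemplate strand, preferably in the first half of each gene. Exclude cloning sites and off-target matches to the PAM-proximal 12 bases. Reserve 500 oligos for nontargeting controls, and drop to three guides per gene above roughly 4,800 genes.

4. For PAM-poor genes, use the whole coding region and accept one or two guides. Cover the remainder with knockouts, since a relaxed-PAM dCas9 is only worthwhile if many are missed.

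5. Order oligos with subpool primer sites, amplify for about 12 to 15 cycles, and clone in E. coli. Collect 100 transformants per guide there and in your isolate, then sequence to check evenness and freeze aliquots.

6. Pilot a 500-guide subpool containing known catabolic genes, essential genes and controls. Grow induced triplicates on one aromatic and on glucose or succinate for about ten doublings, keeping 1,000 cells per guide at each transfer. Find a tolerated substrate concentration first, starting around 2 to 5 mM.

7. Sequence starting and final samples at 300 to 500 reads per guide. Scale up when replicates agree, essential guides drop in both media, and catabolic guides drop only on the aromatic.

Measure transformation efficiency before ordering, because two million transformants may require conjugation or smaller sublibraries. Treat hits as operon-level results until you've confirmed them by deletion and complementation, as CRISPRi also silences downstream genes.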